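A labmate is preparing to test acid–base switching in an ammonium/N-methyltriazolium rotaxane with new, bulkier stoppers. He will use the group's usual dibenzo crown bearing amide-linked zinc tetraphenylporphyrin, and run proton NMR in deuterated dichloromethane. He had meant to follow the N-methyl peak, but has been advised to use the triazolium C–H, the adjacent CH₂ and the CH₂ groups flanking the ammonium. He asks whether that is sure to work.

Left to his first plan, he would see the methyl of a working switch travel about half a ppm downfield, the opposite of what porphyrin-free shuttles do, and might remake a perfectly good compound. This crown gives that reversal with different stoppers and spacer lengths.

Yes, he can count on the recommended signals behaving normally with this porphyrin, since they chiefly register charge and hydrogen bonding to the crown. The assurance stops short of independent proof of where the ring sits, because that comparison has not been made.

He should measure the protonated sample, deprotonate and measure, then reprotonate and measure once more. Base should produce downfield changes near 1.5 ppm for the triazolium C–H and 0.7 ppm for the adjacent CH₂, along with an upfield change near 1.2 ppm for the ammonium's CH₂ neighbours. Acid should approximately undo each one. A mixed pattern or a failure to return leaves reversible switching unconfirmed. With the full pattern and its return, he should record the new rotaxane as a working switch.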